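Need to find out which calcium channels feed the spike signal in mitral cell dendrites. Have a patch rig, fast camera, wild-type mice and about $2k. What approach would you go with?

I'd image single-spike transients and add blockers sequentially. Fill cells with 200 to 500 µM OGB-5N or Cal-520FF for 30 minutes, then image at a fixed distance at 500 Hz or faster. Include NBQX, AP5 and gabazine, since mitral dendrites excite themselves and recruit inhibition.

- Start with 100 µM cadmium in a few cells to confirm channel dependence.
- Test 5 µM nimodipine for L-type, 1 µM TTA-P2 for T-type and 1 µM conotoxin MVIIC for N plus P/Q, then 50 µM nickel for putative R-type.
- If MVIIC has a large effect, separate it with 1 µM GVIA and 200 nM agatoxin IVA.

Toxins will dominate your budget, so recirculate about 10 mL with 0.1 mg/mL cytochrome c. Interleave vehicle controls and watch spike height and width, because changes there stop the fractions adding up. Mitral cells may be unaffected, so check each blocker by patching the imaged dendrite, or report only drug-sensitive fractions. If calcium rises or the spike widens, suspect lost BK activation and retest in 1 µM iberiotoxin.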